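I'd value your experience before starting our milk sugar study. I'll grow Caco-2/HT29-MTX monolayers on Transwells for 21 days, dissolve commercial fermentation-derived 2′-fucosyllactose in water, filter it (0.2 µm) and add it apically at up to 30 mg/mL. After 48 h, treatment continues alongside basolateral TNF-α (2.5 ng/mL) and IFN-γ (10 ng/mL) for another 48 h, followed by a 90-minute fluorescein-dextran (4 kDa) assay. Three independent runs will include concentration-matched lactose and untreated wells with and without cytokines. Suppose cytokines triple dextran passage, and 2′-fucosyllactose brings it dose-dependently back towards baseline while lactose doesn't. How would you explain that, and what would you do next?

The powder brings more than 2′-fucosyllactose (2′FL). Fermentation can leave endotoxin and other residues that pass a 0.2 µm filter, and lactose does not control for them. To explain the result, however, they would have to reverse most of the cytokine injury. Commercial material is extensively purified, and its main impurities are related sugars. These cells respond weakly to apical endotoxin, which would tend to increase leakage anyway. A protective contaminant is possible but unlikely.

The sugar and its water also change the medium. At 30 mg/mL, 2′FL adds roughly 60 mOsm/kg, while an aqueous stock dilutes salts and nutrients. Lactose added in the same volume reproduces the dilution and supplies a comparable or larger osmotic load, so its failure to protect argues against either explanation.

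Finally, residual sugar could seemingly lower the dextran signal, but 2′FL is neutral, does not absorb at fluorescein wavelengths and has no evident means of trapping the tracer. Washing into a common buffered assay medium removes this small concern.

The likeliest explanation is therefore that 2′FL acts directly on the epithelium to limit cytokine-induced paracellular leakage, plausibly by preserving tight junctions or reducing cell death. Next, measure electrical resistance over time, occludin and ZO-1 localisation, myosin light-chain phosphorylation and caspase activity to separate those routes. Compare pretreatment alone with addition after injury to distinguish prevention from repair, and confirm the effect with a second source of 2′FL, noting whether it persists at typical milk levels of roughly 2–3 mg/mL.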